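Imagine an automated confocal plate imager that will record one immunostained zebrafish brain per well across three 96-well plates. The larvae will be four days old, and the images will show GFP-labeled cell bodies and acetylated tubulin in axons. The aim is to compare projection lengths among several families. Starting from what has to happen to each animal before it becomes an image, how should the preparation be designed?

Each image requires a brain that has been fixed, freed and stained. Fixing and staining act on a whole tube at once, whereas dissection costs a time t per animal. For N brains it costs N × t, so at a supposed five minutes each, 288 brains take 24 hours.

To remove that term, freeing must also act on the whole tube. This is possible because larvae at least three days old can disintegrate around an intact brain. Fix them under anesthesia in 2% trichloroacetic acid in PBST (PBS, 1% Triton X-100) overnight at 4°C, and wash. Rock them in 1 mg/mL collagenase in PBS for 10–20 minutes, ending with PBST washes as they loosen, then swirl gently. Four-day brains obtained this way label well for both markers.

If a fraction p emerges intact, you need about N/p larvae. Since p has no established value, estimate it roughly from ten spares, and stain those brains against a few hand-dissected siblings. If only dissection retains the projections, accept the hours. If p, anatomy and staining are adequate, fix N/p larvae plus a margin, one family per tube, and fill the plates.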